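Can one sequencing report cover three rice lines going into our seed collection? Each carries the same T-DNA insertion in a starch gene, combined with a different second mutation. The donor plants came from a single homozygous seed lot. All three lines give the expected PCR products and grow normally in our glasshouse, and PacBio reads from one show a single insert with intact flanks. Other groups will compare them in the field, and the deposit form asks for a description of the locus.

The usual shortcut is to copy one description onto all three forms, but that assumes the donor lot was structurally uniform. Insertion PCR cannot show this. Different donors may have passed on the same insert with or without a large rearrangement beside it, whose effects might emerge only outdoors.

Take DNA from each batch being deposited, generate long reads and assemble its locus independently. Then scan several hundred kilobases either side, dividing each window's coverage by the whole-genome median. Rice is diploid, so unduplicated DNA gives about 1, a duplication on one homologue 1.5, and one on both 2. Do this for your existing data too, as intact flanks can coexist with a duplication longer than a read. Map any breakpoints using split reads, then screen individual plants from each batch and the donor lot.

If you must deposit now, describe the other two as "homozygous for the insertion, flanking structure undetermined". Evidence for such differences between relatives is limited and gives no rate for rice, so only checking will settle your case.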